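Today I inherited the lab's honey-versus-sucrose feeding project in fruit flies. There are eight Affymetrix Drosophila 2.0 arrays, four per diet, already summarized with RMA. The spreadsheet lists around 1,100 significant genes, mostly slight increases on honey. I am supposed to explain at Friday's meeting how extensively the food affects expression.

So many slight, one-sided changes make me wonder whether RMA left an intensity-dependent tilt. That alone could supply most of this spreadsheet. I'll start by plotting log2 differences against mean intensity. If the cloud bends, I need one stable gene set shared by all eight arrays, so I'll repeatedly rank, drop the most rank-variable probe sets, and re-rank until 5,000 remain. I'll fit each array's difference-versus-average lowess curve against a trimmed-mean reference using just those, to avoid flattening real induction. Then I'll subtract the curves from everything and retest before making slides.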